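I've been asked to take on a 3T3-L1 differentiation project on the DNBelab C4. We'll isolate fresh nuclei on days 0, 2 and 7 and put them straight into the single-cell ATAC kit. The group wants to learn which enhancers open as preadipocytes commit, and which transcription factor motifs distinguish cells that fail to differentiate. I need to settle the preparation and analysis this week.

These cells on this instrument bring fixation to mind. When the aim is to capture mitochondrial DNA together with chromatin on C4, the formaldehyde step from the 10x protocol gives a low mitochondrial share, and cold methanol is the fixative to use.

But my input is freshly isolated, unfixed nuclei, and both questions concern the nuclear genome. Nobody needs mitochondrial genotypes. Reads from mitochondria would only take sequencing away from the enhancers, so the standard preparation suits the job.

I'll isolate nuclei in the usual buffer, count them, and follow the kit as written, handling all three days alike. After alignment I'll apply our normal filters for unique nuclear fragments and transcription start site enrichment, and remove doublets. Then I'll cluster the cells, call peaks by cluster, and look for distal sites that open over time. Comparing motif accessibility between day 7 adipocytes and the cells that still resemble preadipocytes will address the second question.

I'll book the instrument and go ahead with unfixed nuclei.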